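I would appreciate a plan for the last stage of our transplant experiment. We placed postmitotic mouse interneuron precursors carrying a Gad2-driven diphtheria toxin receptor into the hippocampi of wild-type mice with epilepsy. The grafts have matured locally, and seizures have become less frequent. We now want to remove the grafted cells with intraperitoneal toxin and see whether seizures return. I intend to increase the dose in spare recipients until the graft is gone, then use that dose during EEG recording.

Your dose-finding plan is appropriate. I would ask for an organ-wide expression screen and early peripheral harvests if the animals carried the receptor in their germline. In that setting, cells elsewhere that share the driver can die at doses too low to affect the brain. Your hosts are wild type, however, so only the graft has the sensitive receptor. Host cells remain highly resistant whether or not they express Gad2.

Begin with vehicle and a few increasing doses in recipients whose grafts are the same age as those in the main cohort. Count surviving donor cells in serial sections, and choose the lowest regimen that reliably clears them. Monitor weight and general condition, because large or repeated doses can have nonspecific effects.

For the main experiment, record baseline EEG and randomize grafted mice to toxin or vehicle. Also give toxin to mice with receptor-negative grafts. Score seizures blind and confirm graft loss afterward. If seizures return only where the graft was removed, you have good support for its role in the improvement.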